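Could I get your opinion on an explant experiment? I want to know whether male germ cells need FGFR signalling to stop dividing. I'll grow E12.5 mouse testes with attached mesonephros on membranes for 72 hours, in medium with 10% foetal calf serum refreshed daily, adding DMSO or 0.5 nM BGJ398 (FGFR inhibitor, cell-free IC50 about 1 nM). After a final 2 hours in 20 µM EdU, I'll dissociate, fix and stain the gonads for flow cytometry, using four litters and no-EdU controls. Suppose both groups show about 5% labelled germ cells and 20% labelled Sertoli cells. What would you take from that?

At first sight, germ cells have mostly stopped dividing in both groups, which suggests they can arrest without FGFR signalling. The labelled Sertoli cells tell me that EdU got in and the explants were alive.

But was the receptor ever blocked? You're using half the cell-free IC50, which gives only roughly one-third inhibition even under those ideal conditions. Inside cells the drug competes with millimolar ATP, serum proteins bind much of it, and it has to penetrate a whole gonad. All of that pushes inhibition lower still. FGF signalling also supports Sertoli proliferation, so I'd expect an effective dose to pull that 20% down. The unchanged value fits a drug that did almost nothing.

I'd titrate it, perhaps at 100, 500 and 2,500 nM, and confirm inhibition through reduced phospho-FRS2 or FGF target transcripts such as Etv5, while checking tissue health. Then I'd measure germ cell EdU at the lowest dose that clearly works. At 0.5 nM, your result can't tell you whether arrest needs FGFR signalling.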